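When nearly all of an enzyme attaches to a lignin carrier, it is tempting to declare success. But lignin with sparse attachment groups can bind almost everything and leave little of it working, probably because its exposed, oily backbone grips and inactivates the protein.

Equally deceptive is a sugar-chain-swapping enzyme that seems to dislike cellulose. It is probably just stranded on the fibres, and a generous dose of albumin improves its performance. In both, contact with a surface is mistaken for the chemistry of interest.

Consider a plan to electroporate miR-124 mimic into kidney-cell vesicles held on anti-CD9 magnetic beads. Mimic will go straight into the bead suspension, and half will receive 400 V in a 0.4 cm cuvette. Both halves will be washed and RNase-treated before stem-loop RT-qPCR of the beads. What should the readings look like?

Expect them to be high and much alike. The beads provide the unintended surface, and mimic adsorbs to it. Whereas the stuck enzymes lose activity, stuck mimic partly survives RNase and amplifies, so it exaggerates cargo content while concealing the pulse's contribution.

Masking the surface helps here too. Before adding mimic, incubate the beads for five minutes with 25 µg/mL poly(A) carrier RNA, and confirm that the unpulsed reading falls. This reveals loading without increasing it. To load more, test a stronger field: 400 V gives just 1 kV/cm here, and the more effective 3 kV/cm needs 1,200 V, or 600 V in a 0.2 cm cuvette. Check buffer alone for arcing first.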